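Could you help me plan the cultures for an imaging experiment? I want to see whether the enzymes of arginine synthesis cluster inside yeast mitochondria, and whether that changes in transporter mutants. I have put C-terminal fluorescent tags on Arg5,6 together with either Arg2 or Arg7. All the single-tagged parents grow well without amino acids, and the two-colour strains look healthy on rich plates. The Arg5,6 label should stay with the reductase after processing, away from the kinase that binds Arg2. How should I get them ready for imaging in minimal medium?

First establish that each two-colour strain can make arginine. C-terminal tags on Arg2 and Arg5,6 can jointly cause auxotrophy despite healthy parents, and rich plates would hide it. Your description of processing is right, but an untagged kinase does not protect this pair. Each tag may weaken a larger assembly in ways that known binding partners do not predict.

Here is the order I would follow.

1. For every pair, line up the untagged strain, both singles and the double, in wild type and in every mutant. This matters especially for you, because deleting the transporter gene SAM5 can remove the problem with Arg2 and Arg5,6 yet create one with Arg7 and Arg5,6. You could mistake a tag effect for a transporter's role in clustering.
2. Starting with washed cells near OD 0.5, spot a tenfold series onto rich plates, minimal plates, and minimal plates containing 1 mM arginine.
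3. If only the double fails on minimal and arginine restores it, the combination has impaired arginine synthesis. If it takes a complete amino acid mixture, leave out one at a time, then check that those it needs are enough together.
4. Try the strains in liquid minimal medium and work out log2(final OD / starting OD). Don't trust the first one or two doublings, which can run on stored nutrients. Dilute again and see whether they keep going.
5. Repeat with independent isolates, or cross the strain and see whether the defect follows both tags.
6. For any failing pair, image the singles separately, or relocate or replace a tag and start again. Please don't just feed them arginine. You would be imaging a pathway that is both defective and turned down by its product.

This warning rests on plate assays in a single prototrophic background, and your fluorophores and linkers may differ. Still, treat your otherwise wild-type Arg2 and Arg5,6 double as an auxotroph until it passes.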